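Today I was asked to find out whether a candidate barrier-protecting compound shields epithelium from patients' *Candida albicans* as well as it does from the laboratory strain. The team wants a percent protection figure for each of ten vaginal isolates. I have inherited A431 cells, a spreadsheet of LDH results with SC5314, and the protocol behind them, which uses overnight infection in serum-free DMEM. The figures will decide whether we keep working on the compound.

Percent protection divides by the damage an isolate causes without treatment, so I need that damage to be measurable first. The inherited protocol is unlikely to provide it. SC5314 makes hyphae readily in serum-free DMEM, but most vaginal isolates do not, and I could end up dividing noise by noise.

I will move every strain, including SC5314, to serum-free, phenol red-free RPMI-1640. After starving confluent cells overnight in RPMI, I will use that infection medium for the wells, compound, and inoculum. Infection will run for 24 hours at 37°C in 5% CO₂, with one yeast per 100 cells.

Even then, isolates may give only about a fifth of the reference signal. Before treating anything, I will check for hyphae, healthy uninfected cells, and repeatable LDH above background. Simply adding more yeasts in DMEM is an untested fix.

Protection will be 100 × [1 − (compound infected − compound uninfected)/(vehicle infected − vehicle uninfected)]. If an isolate causes no reproducible damage with vehicle, I will report that its protection cannot be estimated.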